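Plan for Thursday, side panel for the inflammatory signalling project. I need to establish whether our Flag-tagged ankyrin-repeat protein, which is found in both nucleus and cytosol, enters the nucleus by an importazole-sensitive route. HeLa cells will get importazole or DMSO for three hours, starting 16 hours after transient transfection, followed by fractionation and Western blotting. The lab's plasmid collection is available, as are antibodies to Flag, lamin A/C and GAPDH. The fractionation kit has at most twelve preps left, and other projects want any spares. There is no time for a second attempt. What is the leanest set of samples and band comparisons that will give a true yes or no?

A nuclear Flag band measures how much protein is present at harvest, whereas the question concerns entry. After 16 hours of expression, that band combines protein imported before treatment with protein imported during it. Three hours of complete inhibition would lower it substantially only if the older pool leaves or degrades quickly. Presence in both compartments does not establish such turnover, so a retained protein could give a false no. Starting treatment as expression begins makes most of the measured protein face the drug.

An unchanged band could also mean that importazole failed to work. This matters because a real negative is plausible, as some ankyrin-repeat proteins enter without importin beta. Lamin A/C and GAPDH report fraction quality but cannot demonstrate inhibition. A known importin-beta cargo can, and a Flag-tagged one of distinguishable size shares the same cells and blot at no cost in preps. It should be too large to diffuse through the pore, and modestly expressed to limit competition.

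Earlier treatment may reduce total expression, but a nuclear-to-cytosolic ratio largely cancels that. Bands will be fainter, although Flag detection is usually adequate by twelve hours. Six hours of exposure also limits the toxicity and mitotic disruption expected overnight. Cross-contamination is already covered by the two markers, and a separate untransfected prep adds little when both band sizes are known. Two preps therefore contain every necessary comparison, with each supplying two lanes.

Use two preps, DMSO and importazole, both co-transfected with the target and a large, differently sized Flag-tagged classical NLS cargo. Treat from six to twelve hours after transfection. Compare nuclear-to-cytosolic Flag ratios, with lamin A/C and GAPDH confirming separation. Both ratios falling means yes; only the control falling means no. An unmoved control invalidates a negative. This should resolve strong dependence, but could miss a partial contribution.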